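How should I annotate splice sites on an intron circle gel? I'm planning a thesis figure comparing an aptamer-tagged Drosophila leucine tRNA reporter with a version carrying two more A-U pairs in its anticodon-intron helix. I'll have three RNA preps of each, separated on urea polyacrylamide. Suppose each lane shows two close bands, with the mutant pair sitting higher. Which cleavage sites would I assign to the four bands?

Don't assign any from the gel. With the Broccoli-tagged version of this reporter, that mutation slows the circle yet leaves the junction sequence unchanged. Both constructs also give doublets, with no second junction detected. Neither effect has a known cause, and assigning sites by position could put nonexistent mis-splicing in your thesis.

Work out both circles' sequences and lengths assuming normal cleavage, including anything you added inside the intron. Make cDNA from both constructs, amplify over the junction with outward-facing primers and sequence the products. Compare each read with its own precursor. Retained exon bases or missing intron bases reveal a changed boundary.

Before writing that the two bands in a lane share a junction, test them individually, because one could supply the whole bulk read. I'd first try cutting them out and sequencing them separately. Agreement won't prove two intact circles, since nicked circles and carry-over give the same read.

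For now, label the bands "upper" and "lower," and add cleavage sites only where you have sequence.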